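A chemist seeking the metabolite behind a drug's effect would naturally assume that it builds up in treated cells. Yet the active molecule can decline there, possibly because it is exported into the medium, where dilution hides it.

A yeast biologist might similarly expect the acetyl mark on new DNA-packaging proteins to rise where they are installed after repair. It can stay level, probably because enzymes strip it off quickly. In both cases, abundance conflates supply with disposal.

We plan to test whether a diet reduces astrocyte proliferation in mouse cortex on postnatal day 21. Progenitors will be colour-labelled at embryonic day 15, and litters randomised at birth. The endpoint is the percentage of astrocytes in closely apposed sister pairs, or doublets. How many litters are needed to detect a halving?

The calculation presumes that halving supply halves abundance. Division supplies doublets and dispersal disposes of them, but here disposal slows, so leftover pairs could mask an effect and make the diet seem inert.

Adding litters cannot fix this. Roughly 20% of labelled astrocytes are in doublets on days 4, 7 and 21, apparently because later sisters stay together while division dwindles almost to nothing. Doublets therefore don't reliably record recent division. Nor is there an eraser enzyme to inhibit, as in yeast, so change the endpoint. Pilot the DNA-synthesis label EdU between days 4 and 7, while clones are still growing, and calculate numbers from its variation between litters.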